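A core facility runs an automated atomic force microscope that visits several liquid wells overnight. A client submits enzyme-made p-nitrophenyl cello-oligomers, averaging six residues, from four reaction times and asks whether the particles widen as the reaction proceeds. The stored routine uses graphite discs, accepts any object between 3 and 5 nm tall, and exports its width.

**Does passing the height filter make a width trustworthy?**
No. Graphite yields soft, rounded, badly tracked objects nearly as tall as well-imaged sheets.

**What should every well contain instead?**
Use freshly cleaved mica, which shows rigid sheets. Per square centimetre, dry 60 µL of 4 mg/mL aqueous suspension for 16 hours. Rinse, add 50 mM sodium acetate (pH 5.0), and image isolated sheets by gentle tapping.

**What can the facility claim?**
The widths describe dried, rehydrated particles on mica. Evidence is slim, so confirm outlines by rescanning. Dilute, never-dried mounting has not been tested.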